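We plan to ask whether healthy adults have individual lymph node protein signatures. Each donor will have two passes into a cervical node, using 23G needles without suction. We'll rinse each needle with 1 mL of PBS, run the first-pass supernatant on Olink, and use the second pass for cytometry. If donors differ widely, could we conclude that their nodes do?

Your measurement rests on a tiny, unmeasured pickup washed into a fixed volume. Any such sample reports how much was collected along with what it contained, and a poor pickup pushes scarce components below detection. Here a few microliters are diluted roughly a hundredfold, so uneven needle loads could exaggerate donor differences and be mistaken for signatures.

The first flush of the second pass tends to give richer, more consistent profiles, although the evidence comes from few people and the reason is untested. Assay that tube, even if it's red, and don't pool it with other flushes. To account for blood, fill an identical needle from a finger prick, flush with 1 mL of PBS, and process it alike. Before claiming individuality, run both passes from a few donors. If their profiles converge on the second pass, suspect that the original spread came from recovery.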